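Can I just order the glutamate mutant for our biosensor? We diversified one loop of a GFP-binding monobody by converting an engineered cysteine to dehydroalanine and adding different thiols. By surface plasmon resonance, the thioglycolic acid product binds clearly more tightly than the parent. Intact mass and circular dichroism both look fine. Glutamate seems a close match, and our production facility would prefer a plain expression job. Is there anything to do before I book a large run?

Best answer: A sensorgram from a dehydroalanine adduct generally reports on two proteins. Elimination flattens the alpha carbon, and adding the thiol produces D and L epimers of identical mass. Encoded glutamate will be entirely L. The tighter binding could belong to the D epimer or to a subtly altered loop, and circular dichroism can miss both.

Hold the booking and express a pilot batch. Split it, and put half through the full elimination and thiol treatment to see whether processing alone improves binding. Inject both halves, the parent and the adduct over the same surface at matched concentrations. Adopt glutamate only if it reproduces the adduct's concentration response and kinetics. Placing the adduct at neighboring positions will also show whether added negative charge is enough.

Until then, assume the mutant loses the improvement, and cost the sensor around modified cysteine precursor, with a binding test for each lot. The evidence here is too narrow to say how often encoding fails, but your pilot will settle it for this site.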